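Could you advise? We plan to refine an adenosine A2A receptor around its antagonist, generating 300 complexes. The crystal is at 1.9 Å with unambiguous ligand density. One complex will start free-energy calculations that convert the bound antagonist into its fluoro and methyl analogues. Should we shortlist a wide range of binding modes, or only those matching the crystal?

Your second option rejects candidates for looking unusual, which is costly whenever good ones can lack the expected look. Bacterial variant callers can lose real mutations that way, discarding calls that they label, for unknown reasons, as mixed. Similarly, a pose filter can discard the best model for virtual screening, because there the ligand is removed, and its pose doesn't reliably predict how the empty pocket performs. For that job you would benchmark models with diverse contacts.

That loss requires the pose to be a mere proxy for what you want. Your antagonist stays in place, and relative free-energy calculations depend on starting from its true binding mode, which your density establishes. A flipped pose is simply a wrong input.

Keep the complexes within about 2 Å ligand RMSD that preserve the observed contacts, and start from one with good protein geometry.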